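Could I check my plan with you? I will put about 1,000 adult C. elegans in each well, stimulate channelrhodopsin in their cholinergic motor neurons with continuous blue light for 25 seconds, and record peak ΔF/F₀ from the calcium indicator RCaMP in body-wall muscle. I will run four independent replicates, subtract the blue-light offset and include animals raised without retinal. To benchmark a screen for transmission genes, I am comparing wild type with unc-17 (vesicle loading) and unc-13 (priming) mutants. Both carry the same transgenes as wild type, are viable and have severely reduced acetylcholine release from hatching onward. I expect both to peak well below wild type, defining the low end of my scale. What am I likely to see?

I'll take the optics first. Blue light can disturb the RCaMP signal, but the offset subtraction and retinal-free animals cover that and any innate light response. The transgenes are matched, and 1,000 animals per well with four replicates should average out individual variation.

The larger assumption is that less acetylcholine release means a smaller muscle calcium peak. I am reading two steps downstream of release, through receptors and muscle excitability. Both mutants are viable, so some release remains, and their muscles have been short of input since hatching. Chronically underdriven muscle tends to compensate by becoming more responsive, so I can't assume the same gain as in wild type.

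Would the stimulus still expose the defect? A brief pulse with a postsynaptic current recording should. But 25 seconds of continuous drive gives residual release time to act and calcium time to accumulate. Meanwhile, the wild-type response is limited by synaptic depression, receptor desensitisation and saturation of the calcium signal. Cholinergic neurons also drive GABAergic inhibition of muscle, which should be weaker in the mutants. Vesicle depletion could make a mutant response fade, especially in unc-17, but a peak measurement would largely miss that.

Then there is the denominator. Less tonic input may lower resting calcium and therefore F₀, making the same rise look larger. None of the controls removes these effects, and they all work against the expected separation. A severe enough release defect could still win out, but the mutants' release phenotype alone doesn't establish that.

So I expect both mutants to give substantial peaks, comparable to wild type and quite possibly higher, and I would not use them to define the low end. I would set the floor with the retinal-free animals and run the mutants as test cases in a screen that scores departures in either direction, keeping raw F₀ and the full time course alongside the peak.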